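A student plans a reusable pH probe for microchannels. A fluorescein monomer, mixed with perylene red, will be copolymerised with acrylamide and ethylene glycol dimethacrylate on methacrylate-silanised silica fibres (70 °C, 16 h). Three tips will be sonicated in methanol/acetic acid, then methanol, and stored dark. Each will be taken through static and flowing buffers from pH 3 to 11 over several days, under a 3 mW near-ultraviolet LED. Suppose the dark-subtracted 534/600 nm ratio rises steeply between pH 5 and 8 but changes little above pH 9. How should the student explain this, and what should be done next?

The shape of the curve follows from fluorescein's acid-base chemistry. Its monoanion converts to the strongly fluorescent dianion with a pKa near 6.4, which a polymer can shift and broaden somewhat, while perylene red supplies an essentially pH-independent reference. For that pKa, the dianion makes up roughly 4% at pH 5, 98% at pH 8 and over 99% at pH 9. There is almost nothing left to deprotonate beyond that.

I did consider whether days of acid, alkali and flow could alter the coating. Alkali can hydrolyse esters and the siloxane anchorage, and the perylene red is trapped rather than bonded. However, the network is crosslinked, the solvent washes should remove most loose dye, and perylene red is very insoluble in water. Losing some coating would also reduce both signals together. To manufacture this plateau, selective dye loss would have to cancel a continuing rise on each tip, just where fluorescein should level off anyway. Modest drift is possible, especially after long spells at pH 11, but it is an unlikely explanation for the shape.

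Fluorescein also bleaches faster than perylene red, so prolonged illumination could lower the ratio. That would follow accumulated exposure rather than pH, and brief readings with dark storage should keep it small beside the main transition.

The student should explain the result as a normal fluorescein titration that saturates in alkali, giving a useful range of about pH 5 to 8. The next step is to fit a sigmoid for each tip and test it against independently measured samples in the microchannel, at the intended ionic strength. Comparing rising and falling sweeps, and returning to pH 7 during the planned days of testing, will show how often recalibration is needed. Measuring above pH 9 would require a second indicator with a higher pKa.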